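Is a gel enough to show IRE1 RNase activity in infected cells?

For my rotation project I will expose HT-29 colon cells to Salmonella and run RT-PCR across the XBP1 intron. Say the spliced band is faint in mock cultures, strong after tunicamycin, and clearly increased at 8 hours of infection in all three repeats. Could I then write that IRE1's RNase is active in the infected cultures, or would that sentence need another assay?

Yes, you could write that on the strength of the gel.

This assay causes trouble when it shows no change. Epithelial cells infected with Salmonella can have phosphorylated IRE1 that signals to JNK even though splicing stays at baseline. Labs differ in whether they see this, so anyone with a flat result should check phospho-IRE1 against total IRE1 in their own cells, from 1 hour onward, before calling the sensor inactive.

In your case the spliced band goes up. To make that product, IRE1 has to cut the transcript and a ligase has to rejoin it, so a clear increase is good evidence of RNase activity. There is no negative result here for an active sensor to hide behind, and your sentence claims only the activity that the assay reports.

Quantify each lane as spliced signal divided by the sum of spliced and unspliced signal, and show the three repeats beside the mock and tunicamycin controls. Then state that IRE1's RNase is active in these cultures at 8 hours.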